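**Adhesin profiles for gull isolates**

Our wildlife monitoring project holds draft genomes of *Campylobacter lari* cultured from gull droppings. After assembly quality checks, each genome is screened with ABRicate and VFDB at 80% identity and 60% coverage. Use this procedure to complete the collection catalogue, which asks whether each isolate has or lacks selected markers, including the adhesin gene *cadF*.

Do not enter "absent" merely because there is no hit. A listed gene may be represented by another species' version that is too different to pass the cutoff. In *Yersinia enterocolitica*, this same screen can miss *ail* in every carrier while detecting other virulence genes and *Y. pseudotuberculosis ail*. Divergence is the probable explanation rather than a proven one, and that failure does not establish one for *cadF*. Steps 2 and 3 matter most in finding out.

1. **Identify the reference species.** Read the gene's header in the installed database. An entry from *C. jejuni* does not guarantee detection in *C. lari*.
2. **Test a known carrier of our species.** Choose a *C. lari* genome in which the gene has been independently confirmed, and keep every setting the same. If it fails, our negatives say nothing about carriage. A *C. jejuni* control could pass while all our carriers were missed.
3. **Annotate the assemblies.** Run Bakta and extract candidate genes, because protein-based annotation can recognise versions that a nucleotide screen rejects. Searching with a verified *C. lari* reference is an alternative.
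4. **Align candidates to the same-species reference.** Related proteins can receive similar names. Select identity and coverage limits that separate true copies from these relatives, since simply relaxing the limits invites false positives.
5. **Compare calls with sequence type and other markers.** An isolate that lacks a gene found throughout its lineage deserves another inspection.
6. **Complete the catalogue.** Before validation, write "No database hit; carriage undetermined." Afterwards, enter the confirmed call with its method, database version, thresholds and control results, so that others can judge it. Do not label an isolate harmless on the strength of one missing marker.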